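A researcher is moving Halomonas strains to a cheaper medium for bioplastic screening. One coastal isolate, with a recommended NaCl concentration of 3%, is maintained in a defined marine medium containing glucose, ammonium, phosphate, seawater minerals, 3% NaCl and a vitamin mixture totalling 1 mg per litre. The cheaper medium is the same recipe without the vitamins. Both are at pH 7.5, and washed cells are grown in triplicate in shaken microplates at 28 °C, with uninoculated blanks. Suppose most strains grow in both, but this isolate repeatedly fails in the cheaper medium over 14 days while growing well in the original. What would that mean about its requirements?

Start with what separates the two media, which is one milligram of vitamins per litre. The natural interpretation is that the isolate needs something in that mixture. To test that reading, consider whether omitting it could prevent growth by another route.

The mixture might be serving as food for a strain unable to use glucose or ammonium. However, one milligram per litre could yield only about a milligram of dry cells per litre as a carbon source, and a few as a nitrogen source. Good growth requires hundreds. The bulk nutrients must therefore be usable, and the supplement is acting in the trace amounts typical of a cofactor.

Salt stress deserves consideration in Halomonas, because organic supplements can supply compatible solutes and so mask poor osmotic tolerance. That is plausible with grams of yeast extract, but osmoprotectants must accumulate to high concentrations inside cells, and this mixture provides far too little for a dense culture. The isolate is also at its recommended 3% NaCl in both media. Similarly, so little material cannot appreciably buffer the medium, and the starting pH and seawater minerals are unchanged.

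Finally, an apparent failure could reflect a damaged inoculum, a long lag or a plate artifact. Washed cells grow well in the original medium under the same conditions, which shows that they survive handling and that their growth is detectable. Repeated failure over 14 days makes an ordinary lag unlikely, while growth of most other strains shows that the cheaper medium is properly made. Vitamin carryover would tend to hide a requirement, so it cannot explain this result.

The answer, with high confidence, is that this isolate requires one or more of the supplied vitamins to grow in this defined medium, most likely because it cannot make enough itself. The comparison does not identify which one, and the screen does not depend on knowing. Keep this isolate on the original recipe and move the strains that grow without vitamins to the cheaper one.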